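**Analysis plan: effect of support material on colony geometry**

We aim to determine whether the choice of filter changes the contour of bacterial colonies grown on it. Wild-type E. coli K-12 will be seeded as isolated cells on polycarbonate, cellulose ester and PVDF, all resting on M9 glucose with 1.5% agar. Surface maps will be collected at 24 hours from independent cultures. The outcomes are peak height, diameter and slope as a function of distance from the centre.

The primary analysis will use a ΔfliC derivative with its adhesin genes intact. Flagellated cells can move on a filter despite the firm agar underneath, creating asymmetry and scatter that could conceal a material's effect.

The deletion's benefit is unquantified and has visual support only on PVDF. We will therefore begin by imaging both wild type and derivative on each support. Radial means will be calculated only after ΔfliC colonies prove circular, with heights consistent across directions and between cultures. Conclusions will apply to growth without flagella.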